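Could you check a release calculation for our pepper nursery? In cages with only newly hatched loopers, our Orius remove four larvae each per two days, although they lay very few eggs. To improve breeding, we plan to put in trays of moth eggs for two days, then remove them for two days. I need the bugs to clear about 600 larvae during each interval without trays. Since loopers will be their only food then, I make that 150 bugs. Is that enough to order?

Cut the expected kill during those intervals to about a third before you order. Your figure of four comes from bugs that never get a good meal. After two days on moth eggs, they can apparently coast on reserves until the trays return, leaving most loopers alone.

Multiply the looper-only rate by a starting factor of 0.3. That gives 1.2 larvae per bug per interval, so you would need 600 ÷ 1.2 = 500 bugs. Your 150 might remove only about 180. Expect little help while trays are present, when the factor may be nearer 0.1.

These factors come from limited laboratory evidence, and cage rates may not hold on a crop. Run your tray schedule for several cycles on caged peppers beside a looper-only group. Supply the same surplus of larvae, begin half the scheduled cages with trays, and count live larvae and dead bugs at each switch. Use cages without bugs to correct for other losses. Then divide 600 by the measured kill per bug per tray-free interval.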